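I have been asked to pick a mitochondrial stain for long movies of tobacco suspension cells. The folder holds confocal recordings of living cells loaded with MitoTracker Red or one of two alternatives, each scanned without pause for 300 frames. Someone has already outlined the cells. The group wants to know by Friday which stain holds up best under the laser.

Those outlines alone won't answer this. Light-damaged mitochondria can release dye that keeps glowing in the endoplasmic reticulum, so a leaky stain could win on cell brightness. I don't know how much that happens in tobacco, so I'll check.

I'll threshold the mitochondria afresh in every frame, confirm that the masks exclude reticulum, and divide their background-subtracted mean intensity by its starting value. Beside that goes the whole-cell curve. If it climbs early or stays higher, I'll suspect leakage. I'll rank on the mitochondrial curve, scoring stray staining and mitochondrial widening separately.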